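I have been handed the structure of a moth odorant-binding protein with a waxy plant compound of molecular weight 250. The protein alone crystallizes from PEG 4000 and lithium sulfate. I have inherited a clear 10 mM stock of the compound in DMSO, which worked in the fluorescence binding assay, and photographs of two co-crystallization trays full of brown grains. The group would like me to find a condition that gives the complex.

The stock proved itself in a dilute assay, but these drops ask a waxy molecule to stay dissolved near 1 mM in salt solution. Once diluted, DMSO can do little for it. Those grains could be compound, so I should test the solvent before screening more reservoirs. Simply adding less might leave the pocket empty.

I will dissolve 1 mg of dry compound in 400 µl of 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0. That makes 10 mM. Each drop gets 1 µl protein, 1 µl reservoir and then 0.2 µl stock. The surfactant probably keeps the compound in micelles after dilution.

I want DMSO drops alongside, and for both solvents I need drops lacking protein and drops lacking compound. Grains without protein would implicate solubility. Grains without compound would suggest that my protein dislikes the mixture.

The recipe has very little evidence behind it and may not suit this protein. I will only call a crystal a complex after seeing the compound in an omit map.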